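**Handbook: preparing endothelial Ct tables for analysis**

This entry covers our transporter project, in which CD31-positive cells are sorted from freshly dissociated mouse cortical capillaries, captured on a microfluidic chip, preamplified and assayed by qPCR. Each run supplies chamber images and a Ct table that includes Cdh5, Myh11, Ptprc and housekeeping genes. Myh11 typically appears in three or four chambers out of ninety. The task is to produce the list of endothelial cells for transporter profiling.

Use ordinary presence-based exclusion. A graded Myh11 cutoff, set against smooth muscle reference cells, is needed when weak signal runs through almost all candidates, as it can in fresh aortic isolates. In these brain capillary preparations, nearly every chamber is negative, so strict exclusion leaves the target population intact.

1. Keep chambers showing one cell and expressing Gapdh and Hprt, because empty, doubled or degraded samples cannot be classified reliably.
2. Confirm that the assays span introns, because genomic DNA in the lysate can otherwise give false positives.
3. Require Cdh5, because sorting alone lets other lineages through.
4. Discard every cell with detectable Myh11 or Ptprc. With no general background, these signals are reasonable grounds to suspect mural or leukocyte material.
5. Check that retained cells generally express Gpr116 and Eltd1, which support endothelial identity independently.
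6. Log how many cells each marker removes, so that an unusual run stands out. Expect to keep roughly four in five overall, and investigate if one rule removes most candidates.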